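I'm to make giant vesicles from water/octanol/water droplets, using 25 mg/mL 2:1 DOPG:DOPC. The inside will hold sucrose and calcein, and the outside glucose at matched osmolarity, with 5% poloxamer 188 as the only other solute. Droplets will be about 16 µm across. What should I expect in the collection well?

Osmotic bursting is the obvious fear, but the solutions are matched. I'm less sure about using a stabiliser at its customary dose without its customary companions. Something that protects a thick liquid shell may harm the thin film left when that shell withdraws, possibly because uneven surface tension drags on it.

My stabiliser is poloxamer, and the missing companion is glycerol. Without glycerol, 5% can rupture vesicles as the octanol separates, so I could collect little but oil. Some labs lose nearly everything and others routinely succeed, for unknown reasons, so I can't predict my yield.

I'll make a small batch with a fluorescent membrane label and count the vesicles that retain calcein. If they're plentiful, the recipe stays. If I see few, among free oil droplets on a bright background, I'll try 0.1% w/v poloxamer outside and 0.02% inside. Should oil caps then persist, I'll try confined flow near 1 mm/s, or a minute at 2,000 × g, both of which rest on one setup's experience.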